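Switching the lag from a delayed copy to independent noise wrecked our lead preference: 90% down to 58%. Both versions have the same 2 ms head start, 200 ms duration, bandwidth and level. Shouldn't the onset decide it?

Not with 200 ms noises. Your result is what I would expect, and probably does not indicate a fault. The onset tends to dominate for brief sounds, but here 2 ms of lead alone competes with 198 ms of overlap.

With a delayed copy, the overlap itself favors the lead. Cochlear filtering gives even flat noise deep envelope fluctuations, and each one in the lead recurs 2 ms later in the lag. Within each band, interaural time differences therefore tend to point to the lead while the envelope rises and to the lag while it falls. Listeners plausibly emphasize the rises, which would explain this ongoing precedence effect. With independent noise, the rises favor neither side. Listeners get two equally strong sources and reduced interaural coherence, and probably hear a broad or split image. Your 58% may be the onset's remaining contribution, though check that it differs from chance and whether it hides differences between listeners.

I would cross copied and independent noise with these conditions:

- Remove the head start by gating both noises together with 20 to 50 ms ramps, keeping the copy's internal delay. If the copy still favors the lead, ongoing precedence is confirmed. Independent noise should give 50%, providing a bias check.
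- Try durations of 5, 20, 50 and 200 ms. Lead preference with independent noise should rise as the overlap shortens.
- Keep the head start but end both noises together, since the final 2 ms of lag alone could pull responses its way.

The first is the quickest decisive test. Interleave conditions, balance the leading side, and use fresh noise on every trial, because individual tokens can carry their own side bias. About 100 trials per condition gives each listener a 95% interval of roughly 10 percentage points either way. Also ask whether they heard one sound or two, since left-right responses cannot distinguish a centered blur from two competing images.

If you need strong lead preference with independent noise, use short bursts with ramps of 1 ms or less, as slow ramps blur a 2 ms head start. If the duration must stay at 200 ms, keep the lag highly correlated with the lead.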